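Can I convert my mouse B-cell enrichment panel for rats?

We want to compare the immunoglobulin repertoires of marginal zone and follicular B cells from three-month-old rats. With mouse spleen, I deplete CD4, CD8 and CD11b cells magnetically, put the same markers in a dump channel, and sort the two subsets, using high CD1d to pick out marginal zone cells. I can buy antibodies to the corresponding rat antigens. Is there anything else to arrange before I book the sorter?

Swapping each antibody for its rat equivalent is the usual approach, but it assumes that B cells lack CD4. In rats, most marginal zone (MZ) B cells are CD4-positive, and nearly half are about as bright as CD4 T cells. Your beads and dump gate could remove half or more of them while sparing follicular cells. You would then sequence an MZ sample skewed toward CD4-low cells.

Set it up this way instead.

1. Leave CD4 out of both the magnetic cocktail and the dump channel. This matters most, and fixing only one leaves the other to discard the cells.
2. Deplete T cells with anti-CD3 or anti-TCRαβ, and myeloid cells with anti-CD11b/c.
3. Define MZ cells as CD45RA-positive and HIS57-bright, or as IgM-high and IgD-low. Follicular cells are IgD-high with less IgM. Do not rely on CD1d, since macrophages and dendritic cells are just as bright.
4. Before separating anything, try every depletion antibody on whole splenocytes. Inspect MZ and follicular cells separately, and drop any antibody that stains either.
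5. Enrich, then sort on positive B-cell markers to exclude the remaining non-B cells.
6. Calculate each subset's recovery as its absolute output count divided by its input count. Each count is the total number of live cells multiplied by that subset's fraction. MZ recovery far below follicular recovery signals selective loss, however pure the B cells are.

If CD4 on B cells looks like an artifact to you, stain with OX-35 and OX-38 in separate tubes. Apply both MZ definitions, and exclude CD11b/c-positive and OX-62-positive cells.

The evidence is limited to staining in young adults of a couple of inbred strains, and it does not establish whether these cells transcribe CD4 or use it. The depletion loss is predicted rather than measured, so complete steps 4 and 6 in your own strain before paying for sequencing.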